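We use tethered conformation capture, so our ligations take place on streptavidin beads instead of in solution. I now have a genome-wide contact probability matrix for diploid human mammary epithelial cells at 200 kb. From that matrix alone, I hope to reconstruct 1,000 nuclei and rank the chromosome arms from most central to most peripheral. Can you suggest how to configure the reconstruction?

Tethering still gives you Hi-C-type pairwise probabilities, and your ranking will depend heavily on the faint entries linking different chromosomes. Carry those into the reconstruction down to roughly 0.002, whatever floor you use within chromosomes.

Multiplying that probability by 1,000 nuclei gives two nuclei per contact. It may seem safer to demand eight, with a floor of 0.008, but the entries you would lose are numerous enough to change where whole arms settle.

Lower the floor gradually. After each reduction, cycle between allocating contacts to nuclei and relaxing the coordinates until the fit converges. Continue even if restraints are already well satisfied, because that score ignores everything you have left out. Run several seeds, and regard radial profiles as unsettled if the last reduction changes them more than reseeding does.

Treat 0.002 as a starting value drawn from noise-free simulations. To test it in your pipeline, simulate a matrix from a known population, reconstruct it three times at each of several floors, and see which restores the radial profiles. Then confirm several arms by imaging.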